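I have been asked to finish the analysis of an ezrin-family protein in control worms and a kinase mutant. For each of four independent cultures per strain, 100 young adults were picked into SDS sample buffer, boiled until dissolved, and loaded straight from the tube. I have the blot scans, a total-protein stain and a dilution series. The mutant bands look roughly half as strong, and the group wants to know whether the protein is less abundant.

This protein links actin to membranes, so my first thought is whether any of it could have been left behind before the gel. That happens when a detergent-free homogenate is cleared. Even a slow spin brings down membranes and their bound proteins, and if more sediments in one genotype, the supernatant shows a loss that the animal never had.

These worms, though, were dissolved in SDS and loaded directly. Nothing was spun out or discarded, so the lanes already represent the total. There is no pellet to recover, and a fractionation would add nothing to the question I was asked.

I will do the ordinary analysis. I will use the dilution series to confirm that the bands are in the linear range, subtract background, and divide each band by its lane's total-protein signal. Then I will calculate the mutant-to-control ratio and its confidence interval, treating each culture as one replicate. If the difference holds, I will report reduced abundance, and transcript levels will be a sensible next measurement.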